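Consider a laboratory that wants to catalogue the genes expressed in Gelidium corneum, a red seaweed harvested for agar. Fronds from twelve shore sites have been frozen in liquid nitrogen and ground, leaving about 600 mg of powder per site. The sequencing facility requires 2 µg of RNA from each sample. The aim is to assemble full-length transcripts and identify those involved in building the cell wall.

Sequence reads come from whatever RNA survives extraction, so broken RNA produces incomplete transcripts. Plentiful agar suggests CTAB with lithium chloride precipitation, but that method mainly benefits phenolic-rich brown seaweeds. In agar producers, rapid RNase inactivation probably matters more. Guanidine lysis and a silica column typically recover at least four times as much RNA, generally more intact.

Use a standard plant RNA column kit, or vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge at 15,000 g for five minutes at room temperature. Mix the supernatant with one volume of absolute ethanol and load a silica column. Spin at 8,000 g for one minute, repeating for one 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol. Dry at 13,000 g for five minutes, elute in 20 µL of water and treat with DNase.

Few species have been examined, so first extract spare powder in triplicate, requiring sufficient yield and a 28S/18S ratio of at least 1.0.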